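A bacterial biosensor is meant to turn chemistry into light. One version glows when cells convert benzoate into muconate. Another compound, quinate, produces no signal alone and so looks safe to ignore. Feed the two together, however, and the glow exceeds that from benzoate, for reasons still unsettled.

Designers of calcium sensors face a related surprise. A mutation may offer little benefit in a simple buffer and a large one inside cells, where magnesium raises the background glow of the original protein. The mechanisms differ, but in each case an effect stays out of sight until a second ingredient arrives.

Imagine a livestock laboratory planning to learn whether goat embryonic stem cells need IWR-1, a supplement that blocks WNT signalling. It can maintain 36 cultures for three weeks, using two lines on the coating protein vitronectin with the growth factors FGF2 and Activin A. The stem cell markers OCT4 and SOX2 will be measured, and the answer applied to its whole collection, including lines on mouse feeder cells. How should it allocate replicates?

Every planned replicate shares the same pared-down setting, and repetition cannot reveal an effect whose trigger is absent. WNT, probably furnished by feeders, is the counterpart of benzoate or magnesium. Dividing all the cultures between supplement and no supplement could yield a precise zero that is wrong for much of the collection.

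Cattle cells need IWR-1 on feeders, yet can keep both markers without it on vitronectin unless WNT is turned on. Reports conflict even for cattle, so goats need their own check. Assign three replicates per line to each of six conditions. Four belong on vitronectin: IWR-1, the WNT activator CHIR99021, both, and neither, borrowing the cattle doses of 2.5 and 3 µM respectively. The other two belong on feeders, with and without IWR-1. Carry all 36 through four to five passages, and analyse the effect of withdrawal separately in each setting.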